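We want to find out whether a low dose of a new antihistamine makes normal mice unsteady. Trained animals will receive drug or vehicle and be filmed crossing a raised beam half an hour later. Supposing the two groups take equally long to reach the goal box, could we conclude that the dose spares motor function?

Equal times would not settle it. In at least one mouse line with mild impairment, animals often crawl without losing speed. Results are mixed across labs, so treat this as something to check in dosed mice.

Test several diameters, including a narrow one. Have someone unaware of treatment record walk, crawl or failure for every trial, plus slips and duration. On each beam, compare the groups' walks per attempt and see whether crawls last longer than walks. If dosing reduces walking while times hold steady, report that reduction as a main finding.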